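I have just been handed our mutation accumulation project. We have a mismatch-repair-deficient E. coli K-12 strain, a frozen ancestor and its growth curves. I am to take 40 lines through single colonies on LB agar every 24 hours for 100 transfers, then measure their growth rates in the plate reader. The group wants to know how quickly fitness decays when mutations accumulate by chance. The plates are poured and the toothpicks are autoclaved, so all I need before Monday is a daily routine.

I should suspend each entire colony and streak from the mixture. A toothpick samples one region, and I would probably hit the same region every day. The rim is thought to favor fast growth and the starved center stress survival, so even with randomly chosen colonies I would be selecting a hundred times over. Center picking tends to give slower, more stress-tolerant lines and would exaggerate the decline. Edge picking would understate it. I cannot say by how much in our strain, because the evidence is narrow and the genetic basis unknown.

My routine will be as follows.

1. I will mark each plate before inoculating it, then take the isolated colony nearest the mark.
2. At 24 hours, I will lift all of it, rim included, without touching its neighbors.
3. I will vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain. This matters most, since every viable cell needs an equal chance of becoming the next founder.
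4. I will streak promptly, at a dilution that gives well-separated colonies. That needs a pilot this week.
5. Every tenth transfer, I will plate dilutions to count viable cells per colony, N. Generations per transfer are about log₂N, and I will report decline per generation, since smaller colonies can show less decline per transfer simply through fewer doublings.

Faster mutants will still gain while each colony grows. Beneficial mutations may be over-represented by a fifth to a third, possibly approaching twofold depending on the model, and harmful ones will be under-represented. To gauge this, I will simulate growth to my N, draw one random founder, and repeat for 100 transfers, with and without mutations affecting growth. I will compare mean fitness, variance among lines and the fraction beating the ancestor with my data. Several combinations of mutation rate and beneficial fraction may fit, so I will report the range and budget for sequencing to count mutations.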